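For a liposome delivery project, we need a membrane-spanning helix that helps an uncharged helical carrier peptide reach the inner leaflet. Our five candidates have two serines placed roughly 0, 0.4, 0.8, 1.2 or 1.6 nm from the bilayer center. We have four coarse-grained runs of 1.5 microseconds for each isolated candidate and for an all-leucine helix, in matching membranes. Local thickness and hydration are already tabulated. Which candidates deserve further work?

Count the lipid tail beads lying within 0.5 nm of the midplane and 2.0 nm laterally of each helix that stays transmembrane, and call the time average T.

The reason follows from what the carrier must pass through. Packed tails obstruct it, so fewer tails mean a lower barrier. Serines partway down disturb the tails and admit water, whereas central serines deplete them with little wetting. Your thickness and hydration tables therefore understate the deepest candidates.

Subtracting from the all-leucine value isolates the serines' contribution: D = T(reference) − T(candidate). Favor the largest D. For the wet contribution, average the water beads within 2.5 nm laterally and 2.0 nm of the midplane, then subtract the reference average. Use that to separate candidates with similar D. Plot both against depth with replica errors, as the counts may shift by just a few percent. If neither resolves the order, take the deeper serines.

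This argument may not hold everywhere, and findings from other groups are mixed. Verify it with crossing free energies for your favorites and the wettest candidate.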